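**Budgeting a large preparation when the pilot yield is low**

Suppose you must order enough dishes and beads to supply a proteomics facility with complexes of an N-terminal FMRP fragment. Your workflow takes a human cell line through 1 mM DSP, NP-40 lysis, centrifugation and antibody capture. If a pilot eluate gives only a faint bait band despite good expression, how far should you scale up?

Change the DSP dose before calculating the order. In a cultured human cell line, 0.5–1 mM drives most of this fragment into the pellet that is discarded before capture. Extra beads cannot retrieve it, and extra dishes suffer the same loss. About 10 µM largely keeps it in solution and supports recovery of known partners.

Repeat the pilot with 10 µM DSP in PBS for 30 minutes at room temperature, followed by 15 minutes in 20 mM Tris, pH 7.5. Divide the facility's requirement by the new yield per dish, and order for that many dishes.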